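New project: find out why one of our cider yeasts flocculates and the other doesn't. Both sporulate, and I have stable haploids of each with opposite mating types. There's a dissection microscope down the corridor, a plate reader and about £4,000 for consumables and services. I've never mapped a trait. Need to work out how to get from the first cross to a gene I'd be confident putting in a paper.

I'd use bulk segregant sequencing to find the region, then prove the gene by swapping alleles. Allow six to nine months.

First check that your haploids differ as their parents do, since cider strains are often heterozygous. For the assay, grow cells to stationary phase, disperse them in EDTA, wash, add calcium and measure how far OD600 near the surface falls after a few minutes of settling. Clumps that disperse in EDTA and are inhibited by mannose suggest Flo proteins, while persistent ones suggest failed cell separation.

- Cross the haploids, confirm the diploid by mating-type PCR and test its flocculation. Sporulate on 1% potassium acetate and dissect about 50 tetrads, practising first on a spare culture.
- Score the segregants in triplicate, with both parents on every plate. Consistent 2:2 segregation suggests one locus, while a continuous spread suggests several and justifies a few hundred segregants.
- Pool equal amounts of DNA from 30 to 40 segregants at each extreme. Sequence both pools to about 100-fold coverage, along with the parents, and look for regions where parental allele frequencies diverge.
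- Narrow each peak by genotyping individual segregants. FLO1, FLO5, FLO8 and SFL1 are good candidates, or AMN1 and ACE2 for separation defects. Get long reads of both parents, because FLO genes are repetitive and short reads miss length differences.
- Delete each parent's copy of the candidate separately in the hybrid, using a drug marker. A difference between these otherwise identical diploids implicates that gene. If the hybrid doesn't flocculate, go straight to the swaps, since diploidy itself can suppress flocculation.
- Swap the alleles in both haploids with CRISPR and test three independent transformants each. Gain in one direction and loss in the other is convincing evidence for a paper.

Budget roughly £1,500 for sequencing and £1,500 for genotyping and editing, keeping the rest spare. If spore viability is poor, use random spores and check the parents for aneuploidy or rearrangements. Freeze every segregant, and confirm your final result in apple juice.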